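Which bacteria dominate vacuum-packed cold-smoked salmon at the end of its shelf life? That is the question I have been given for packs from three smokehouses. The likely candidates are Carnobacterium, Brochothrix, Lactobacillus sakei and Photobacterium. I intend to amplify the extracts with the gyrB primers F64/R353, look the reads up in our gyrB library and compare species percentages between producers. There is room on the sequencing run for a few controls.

Our library is the weak point. With these primers, Firmicutes give reads from parE as well as from gyrB, which it closely resembles. Roughly 60–95% of Carnobacterium and Brochothrix reads will be parE, against about 30% for L. sakei and none for Photobacterium. If I keep only gyrB, I divide the Carnobacterium count by something between three and twenty, the L. sakei count by about 1.4, and the Photobacterium count by one. I could name the wrong dominant organism on the strength of that filter alone.

Before anything is thrown out, then, I need to add parE references and have every read assigned to a species and a gene. That should account for much of what the old library would leave unidentified.

From those counts I'll get each species' share as parE / (gyrB + parE), and see whether it holds steady across packs, as it generally does. Only negligible shares all round would let me stay with gyrB, and with this cast of species I doubt I'll see that.

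For each pack I'll then compute (gyrB + parE reads of the species) / (all reads of both genes). It is tempting to halve the species that yield two products, but the counts go in whole. Photobacterium has nothing to add and enters with its gyrB count.

The spare places on the run go to a mock community with known amounts of all four organisms. I'll calculate its profile both ways, as it is quite possible that gyrB alone will do just as well. Brochothrix needs the closest look: even with parE included it can come out more than ten times too low. If it or any other species misses its known proportion severalfold, I'll call its abundance unreliable and won't use a low value to rule it out as dominant.

Provided the pooled mock profile is no worse than the gyrB-only one, I'll compare the three smokehouses on pooled counts.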